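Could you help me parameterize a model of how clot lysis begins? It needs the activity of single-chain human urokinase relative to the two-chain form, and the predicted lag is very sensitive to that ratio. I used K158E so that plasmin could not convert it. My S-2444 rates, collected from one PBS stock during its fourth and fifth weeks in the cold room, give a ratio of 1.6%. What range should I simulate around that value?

Remeasure the ratio before simulating. Urokinase itself appears to cleave K158E after residue 158 during cold storage, so your 1.6% could be mostly two-chain enzyme. Attributing it to zymogen would make the predicted lag too short.

Purify new protein and store it straight after dialysis in PBS, pH 7.4, with 10 mM benzamidine. Before each session, remove the inhibitor from one aliquot by size exclusion, assay immediately beside a blank and a two-chain standard, and discard the remainder. Check reducing gels for activation bands near 36 and 24 kDa.

Your ratio is f = v / [kcat × E × S / (KM + S)], using the blank-corrected rate, total enzyme and substrate concentrations, and the standard's constants. Evidence for this cleavage is modest and prolonged protection is unverified, so follow f from day zero and replace the batch if it climbs beyond replicate error.

If fresh protein matches the blank, simulate from zero to your upper limit. Also confirm that a ratio measured on S-2444 applies to plasminogen.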